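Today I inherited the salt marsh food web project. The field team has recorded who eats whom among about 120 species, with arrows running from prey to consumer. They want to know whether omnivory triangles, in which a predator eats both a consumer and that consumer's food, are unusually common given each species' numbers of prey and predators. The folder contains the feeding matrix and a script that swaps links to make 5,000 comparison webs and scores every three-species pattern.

Webs made by successive link swaps resemble their predecessors, sometimes for very long stretches. My 5,000 could therefore contain little independent information, and too narrow a null distribution could make ordinary omnivory look exceptional. Most of my effort should go into seeing whether separate runs tell the same story.

First I need to read what the script scores. If it divides triangles by all connected three-species subgraphs, it tests concentration. That total shifts with swapping, so the triangles' share could be high even when their number is low. The team asked about number, so I am choosing count now. I will also compute concentration and describe it as a share of subgraphs.

Then I will start four chains from different seeds and store the counts for every web. I want overlaid histograms, with means, standard deviations and verdicts side by side. For each chain of N webs, I will estimate effective sample size as N/(1 + 2Σρ), summing the autocorrelations ρ over lags. That cannot replace the comparison, because a stuck chain may look fine internally.

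If the chains conflict, I will lengthen the swapping before and between samples. I could also draw independent webs by pairing link stubs randomly and throwing out every invalid web whole, if enough survive. Should the conflict remain, my answer is "unresolved."

For significance, I will count the b webs with at least as many triangles as ours and take (b + 1)/(N + 1), which needs no bell curve. Anything below roughly the reciprocal of the effective sample size is beyond my resolution. I will Bonferroni-correct across all patterns scored and correlate their counts, in case several reflect one feature.

The team will get the statistic, swap settings, fold enrichment, empirical p-value and between-run range. I don't know how often food webs trap these samplers, and even matching chains won't prove uniform sampling.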